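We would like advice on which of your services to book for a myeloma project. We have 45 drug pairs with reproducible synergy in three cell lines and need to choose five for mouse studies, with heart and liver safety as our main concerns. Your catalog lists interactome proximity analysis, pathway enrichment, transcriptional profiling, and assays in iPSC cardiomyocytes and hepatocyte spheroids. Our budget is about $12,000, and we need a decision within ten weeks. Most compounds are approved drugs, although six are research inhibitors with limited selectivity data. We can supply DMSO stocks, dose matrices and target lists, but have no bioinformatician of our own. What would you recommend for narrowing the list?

We'd recommend booking the iPSC cardiomyocyte and hepatocyte spheroid assays for a shortlist of about eight to ten pairs. They address your safety concerns directly, and you won't need a bioinformatician to interpret them. The final number depends on a quote, so treat these amounts as budget allocations.

- In weeks one and two, allow about $1,000 for shortlisting. Rank the 45 pairs by cell killing at achievable exposures, then review labels for shared cardiac or hepatic warnings and metabolic interactions. Keep only the best one or two per mechanism.
- In weeks three to seven, put about $8,500 into the two assays. Test each pair and its single agents at five or six concentrations spanning roughly 0.1 to 30 times the unbound clinical peak, or around the active myeloma concentration for research inhibitors. Request beating or electrical activity plus viability for cardiomyocytes, and ATP plus albumin over 7 to 14 days for spheroids.
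- In weeks eight and nine, use the remaining $2,500 to repeat the finalists, leaving a week to decide.

Choose the five with the widest margin between myeloma killing and heart or liver effects, favoring those no more toxic than either drug alone. If the quote is too high, test fewer pairs and keep the single-agent controls. Pairs that share a drug can share those controls within a run.

We'd skip proximity analysis and pathway enrichment, because neither accounts for dose and both depend on target lists, which are weakest for your six research inhibitors. Transcriptional profiling becomes worthwhile if one of those reaches the final group with unexplained toxicity.

To get started, send us the dose matrices, compound list and stock concentrations, ideally at least 2,000 times the top dose so combined DMSO stays at or below 0.1%. Reserve assay slots now, since the cells need preparation time. Plan a small mouse tolerability pilot too, as these assays miss vascular, immune and whole-body pharmacokinetic effects.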